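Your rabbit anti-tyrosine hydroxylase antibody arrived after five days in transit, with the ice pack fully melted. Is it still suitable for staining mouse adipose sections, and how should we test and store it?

It is very likely fine, as antibodies generally tolerate several days at ambient temperature. Spin the vial briefly and check for leakage or persistent cloudiness.

- Test it on fixed mouse adipose at the datasheet dilution and twofold either side, or around 1:500 if none is given, overnight at 4°C. Include a no-primary control and use a far-red secondary to reduce autofluorescence.
- Run brown fat or adrenal medulla as a positive control, since thin white fat sections contain few fibres. In fat, expect beaded axons around arteries.
- Store it as the datasheet specifies, usually at 4°C for a few weeks or in small aliquots at -20°C, avoiding repeated thawing. Stocks in 50% glycerol need no aliquoting.

If the positive control fails with a proven secondary, send the lot number, delivery dates and images with a replacement request.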